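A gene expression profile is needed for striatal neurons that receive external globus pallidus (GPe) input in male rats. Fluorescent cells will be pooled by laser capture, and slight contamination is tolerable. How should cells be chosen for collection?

The customary choice excludes AAV1 for fear of backfilling the striatum's output neurons indiscriminately, but that mispredicts the labeling. AAV1-Flpo in GPe at 7 × 10^12 vg/mL activates a Flp-dependent striatal reporter almost entirely in matrix, matching GPe terminals, whereas FluoroGold labels both compartments evenly.

Labs report mixed results, so before capturing, compare your labeling per unit area with anterograde bouton and FluoroGold maps. Agreement with boutons leaves selective retrograde uptake possible. If you get that agreement, collect and profile the cells as putative recipients. If not, select them another way.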